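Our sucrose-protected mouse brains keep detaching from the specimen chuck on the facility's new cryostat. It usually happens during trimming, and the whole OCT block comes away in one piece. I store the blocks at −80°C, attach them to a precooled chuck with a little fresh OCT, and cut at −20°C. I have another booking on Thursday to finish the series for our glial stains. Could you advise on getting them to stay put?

Most likely the chuck and block are too cold, so the fresh OCT freezes before it can bond. Let the blocks equilibrate in the cryostat at −20°C for 30 to 60 minutes. Start with a clean, dry chuck at room temperature, fill its grooves with a generous layer of OCT, and place it on the freezing shelf. As the edge begins to whiten, press the block into the still-liquid center. Add a collar of OCT around the base and let it harden for five to ten minutes.

If one still comes off, look at the break. A bare chuck suggests grease, frost or shallow grooves, so wash it, wipe it with ethanol and dry it fully, or borrow one with deeper grooves. If OCT remains on the chuck, the block's base was probably frosty or uneven, so shave it flat with a razor and remount.

If it lets go with a knock, trim in smaller steps of 20 to 30 µm and check the clamps and blade angle. The new machine may have a much thicker trim preset, or a separately cooled specimen head set too cold.

On Thursday, try a blank OCT block while the brains equilibrate. Mark each brain block's orientation so you can recover the cutting plane if it needs remounting.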